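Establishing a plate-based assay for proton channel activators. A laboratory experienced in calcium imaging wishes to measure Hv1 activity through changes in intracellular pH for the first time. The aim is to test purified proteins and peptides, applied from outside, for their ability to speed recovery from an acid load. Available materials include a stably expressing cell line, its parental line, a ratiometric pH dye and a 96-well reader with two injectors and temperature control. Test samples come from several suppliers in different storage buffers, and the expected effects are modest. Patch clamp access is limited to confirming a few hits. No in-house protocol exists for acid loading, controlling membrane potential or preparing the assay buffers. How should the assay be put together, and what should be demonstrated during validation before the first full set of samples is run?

Use an ammonium prepulse, then measure recovery in sodium-free, high-potassium buffer, which suppresses sodium/proton exchange and depolarises the cells.

Load the dye (typically 2 µM for 30 minutes for BCECF-AM), incubate in 20 mM ammonium chloride for 15 minutes, then replace with sodium-free NMDG solution, aiming for an intracellular pH near 6.4. Add samples, read a baseline, and inject potassium buffer with valinomycin to reach about 100 mM and 1 to 2 µM respectively. Keep solutions isotonic and bicarbonate-free, with 20 mM HEPES at pH 7.4 and 25 °C. Fit the initial slope.

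Exchange proteins into assay buffer, and match peptide solvents and pH. Leave out EGTA and EDTA, which can themselves shift Hv1 activation far enough to hide an activator.

For validation, calibrate with nigericin in high potassium, and show that recovery clearly exceeds that in parental cells, depends on depolarisation and is inhibited by 100 µM zinc. Raising external pH by 0.2 to 0.3 units should speed recovery, confirming room to detect activation. Across three days, demonstrate consistent starting pH, negligible edge and storage buffer effects, and enough replication to resolve a 20% change.

Before patching hits, require a concentration response, no effect in parental cells and no dye leakage. Samples that bind inhibitory trace zinc also look like activators, so compare buffer, hit, 1 mM EGTA and both together. Losing the effect in EGTA fits either metal removal or masking, so follow up with a mutant that binds zinc poorly, such as human H140A, and a binding assay.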